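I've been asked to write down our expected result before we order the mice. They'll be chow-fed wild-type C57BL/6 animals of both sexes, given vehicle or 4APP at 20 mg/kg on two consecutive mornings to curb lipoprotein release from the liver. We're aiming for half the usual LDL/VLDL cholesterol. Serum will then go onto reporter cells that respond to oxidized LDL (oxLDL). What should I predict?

It's tempting to write 50%, but that treats the leftovers of a depletion as a smaller copy of the original. In a system that keeps processing its contents, the leftovers may differ in composition, and the active ingredient may hardly have declined.

So I need two numbers, the amount of LDL and how oxidized it is. I can't deduce the second. What little is known about this regimen in wild types says that it nearly doubles, with no established explanation. That cancels the halving. If I promised 50%, we'd probably blame the reporter cells for giving a correct answer.

I'll predict oxLDL and reporter activity close to vehicle, and note that cholesterol only tells us the drug worked. Before the full order, I want a pilot measuring oxLDL per mL: plasma straight into EDTA and antioxidants, equal volumes probed with E06 for oxidized phospholipids, and a cutoff based on assay precision and the spread among controls. If the total doesn't move, we must cut oxidation as well. I'll price mice lacking the oxidase Nox2, enough for both drug and vehicle groups.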